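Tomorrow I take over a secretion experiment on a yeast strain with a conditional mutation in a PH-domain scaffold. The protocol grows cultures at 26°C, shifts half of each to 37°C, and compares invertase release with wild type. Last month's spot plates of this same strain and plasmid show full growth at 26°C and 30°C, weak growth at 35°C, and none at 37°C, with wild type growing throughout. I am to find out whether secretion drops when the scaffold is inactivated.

Is one warm temperature enough? I would doubt it if I were screening new lipid-pocket mutants or had only the coolest and hottest plates to go on. Such mutants can fail at 35°C and grow again at 37°C, possibly because heat raises PI(4,5)P2 enough to compensate. I would also want a fresh temperature series if someone had changed the construct.

Here, though, the intermediate temperatures have been covered with the very strain and plasmid I will use. Growth falls as the temperature rises and is worst at 37°C. There is no rebound, so 37°C is the right restrictive temperature and I will follow the protocol as written.

I will grow mutant and wild type to early log phase at 26°C, split each culture, and move one half to a 37°C water bath. After the scheduled preincubation, I will induce invertase in low glucose and measure external and total activity. If the secreted fraction falls in the warmed mutant relative to both its 26°C half and warmed wild type, that will support a role for the scaffold in secretion.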